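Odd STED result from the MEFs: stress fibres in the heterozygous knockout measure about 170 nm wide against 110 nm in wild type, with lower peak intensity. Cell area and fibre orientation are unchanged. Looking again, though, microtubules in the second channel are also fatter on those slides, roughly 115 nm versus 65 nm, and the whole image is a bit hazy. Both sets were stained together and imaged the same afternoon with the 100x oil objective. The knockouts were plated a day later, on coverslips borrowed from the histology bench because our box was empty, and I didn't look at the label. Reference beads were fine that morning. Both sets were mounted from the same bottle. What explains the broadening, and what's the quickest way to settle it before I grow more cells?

The borrowed coverslips are the likeliest cause. Histology benches often stock No. 1 glass, about 0.13 to 0.16 mm thick, whereas your objective expects No. 1.5, nominally 0.17 mm. The mismatch can add spherical aberration, which degrades the STED focus and gives wider, dimmer structures with haze. Microtubules are only about 25 nm across before labelling, so their jump from 65 to 115 nm points to lost resolution. Both structures gained 50 to 60 nm, and I wouldn't read any phenotype into that yet. The morning's beads only show that the instrument was fine with the bead slide.

Read the label on the box, then measure a few of those coverslips with a micrometer. Next, clean the objective and slides, apply fresh oil, and image wild type, knockout and wild type again with identical settings, including an xz scan of each. A stretched, asymmetric axial profile only on the knockout slide supports aberration. For a direct test without cells, dry 40 nm fluorescent beads onto a borrowed coverslip and a No. 1.5H, mount them in your usual medium and compare widths.

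Oil objectives are fairly tolerant of thickness alone, so if the beads look alike, check the mounting. Two coverslips stuck together, or one mounted cell side up, could produce similar blur, and focusing through the slide's layers should reveal either. If wild type now looks broad too, suspect the oil or alignment drift during the afternoon.

If your objective has a correction collar, adjusting it on the microtubules may rescue the slides for a preliminary look. I wouldn't use deconvolution or subtract the extra width to save the comparison. For the real measurement, plate both genotypes on the same day on No. 1.5H coverslips from one box, and image them blinded in alternating order. Keep the microtubule channel as your internal check, and compare stress fibres only once microtubule widths agree between groups.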